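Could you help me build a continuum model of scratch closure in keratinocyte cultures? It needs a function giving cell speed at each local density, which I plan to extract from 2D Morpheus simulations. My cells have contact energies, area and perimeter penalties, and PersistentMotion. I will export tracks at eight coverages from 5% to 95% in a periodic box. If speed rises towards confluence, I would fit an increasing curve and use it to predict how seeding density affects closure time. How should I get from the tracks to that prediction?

Settle the direction of that curve before fitting it. Your model has no connectivity constraint, and in 2D Morpheus such PersistentMotion cells get faster with density. With the constraint, they get slower. A direct fit would carry that one setting into every closure time you predict, so budget for two series from the start.

1. Copy the model and add ConnectivityConstraint. Leave motility strength, temperature, contact energies and everything else alone, so that any difference has a single source.

2. Confirm that an isolated cell still migrates in the new version. Immobile cells would tell you nothing about crowding.

3. Run all eight coverages in both versions. This is the essential step, because your continuum model will use the whole curve.

4. Drop the equilibration period, unwrap the tracks and measure speed over intervals of 50 Monte Carlo steps. Plot both curves on the same axes.

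5. Measure persistence too. Average the cosine of the angle between movement directions separated by a lag τ, then fit φ·exp(−τ/τp) with lag zero excluded. Here φ is an amplitude and τp is the persistence time. Look at each fit before using it.

6. Play back closely spaced frames with individually coloured cells, and count each cell's pieces, joining those that meet across the box edges. This shows whether cells split and slip through each other, which is the likely but unproven source of the rise.

7. Compare both speed and persistence with keratinocyte tracks at several densities. Agreement in speed alone is too weak a basis for choosing a version.

If the increase holds with connectivity enforced, fit that curve and take it forward. If it disappears, as you should expect, report it as dependent on the connectivity setting, and base the closure prediction on speeds measured in your cultures.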